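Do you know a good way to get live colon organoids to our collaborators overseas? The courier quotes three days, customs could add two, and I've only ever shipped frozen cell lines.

I'd ship them frozen, since five days is risky for live cultures and colon organoids recover well.

- Freeze small fragments two or three days after passaging, about two dense domes per vial, in CryoStor CS10 at 1°C per minute.
- Send three vials per line in a dry shipper, or on 10 to 15 kg of dry ice with courier replenishment.
- Have them thawed into medium with 10 µM Y-27632 and plated densely.

If they must arrive growing, embed them in Matrigel in a sealed flask filled with HEPES-buffered complete medium plus Y-27632. Use room temperature packs, because chilling softens the gel.

Either way, ship on Monday with import paperwork approved, keep backups, and check that your collaborators have medium ready.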